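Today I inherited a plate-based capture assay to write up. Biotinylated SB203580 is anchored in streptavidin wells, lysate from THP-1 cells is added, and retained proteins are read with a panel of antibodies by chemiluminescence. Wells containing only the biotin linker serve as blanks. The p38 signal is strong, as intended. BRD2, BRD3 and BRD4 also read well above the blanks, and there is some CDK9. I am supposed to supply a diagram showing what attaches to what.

My first impulse is to draw BRD4 hanging from CDK9. But that leaves BRD2 and BRD3 unexplained, as neither has BRD4's C-terminal docking motif for CDK9-cyclin T. Using wells does not change what an anchored ligand can bind. On beads, linkable SB203580 enriches this same trio, as do unrelated compounds such as VI16743. Kinase inhibitors can enter bromodomain pockets, and I cannot rule that out by looking for an acetyl-lysine mimic.

So I will draw dashed lines from all three straight to the ligand. The legend will call them putative direct binders, probably through their bromodomains, and say that indirect capture remains possible. Enrichment is all the support I have so far.

The next plate gets separate titrations of free SB203580, a BET bromodomain inhibitor and a selective CDK9 inhibitor. The first only checks specificity, since it strips passengers along with targets. I will make the lines solid if the BET inhibitor removes the BRD signals and they survive displacement of CDK9. If a signal falls in step with CDK9 in the third titration, I will route that line through the kinase.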